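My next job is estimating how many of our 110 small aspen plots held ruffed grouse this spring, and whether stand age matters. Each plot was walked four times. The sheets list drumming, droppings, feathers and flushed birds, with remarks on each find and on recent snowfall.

Drumming carries across boundaries and winter droppings linger, so pooling everything would probably overstate occupancy. I will grade each observation. Birds clearly seen inside, or distinctive droppings on overnight snow, count as unambiguous. Drumming, feathers and other droppings remain ambiguous. Each sign gets its own true rate p and false rate f through y ~ Bernoulli(z·p + (1−z)·f), where z is 1 for an occupied plot. Fixing f = 0 for unambiguous records lets the model separate the rates. My snow rule is a judgment, so I will also refit without it.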